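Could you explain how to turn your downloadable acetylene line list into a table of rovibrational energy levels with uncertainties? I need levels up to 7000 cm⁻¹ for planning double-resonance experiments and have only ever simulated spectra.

Each line gives you two levels: the listed lower-state energy, and that energy plus the transition wavenumber. I don't have a line list of my own, so check which yours is. ExoMol's aCeTY already has a .states file of energies, but many are calculated. For double resonance, I'd start with the published MARVEL acetylene levels (Chubb and colleagues, 2018), which have experimental uncertainties.

To build a table from a HITRAN-style list:

1. Select one isotopologue and read positions, intensities, lower energies, assignments and uncertainty codes, for example with HAPI. Keep the hot bands.
2. Label each level by vibrational quantum numbers, vibrational angular momenta, J, e/f and g/u.
3. Check the P/Q/R labels. Yours may be fine, but a wrong branch gives an accurate line the wrong upper J. Match lines to the database's source list by lower state, wavenumber and intensity. Where upper labels differ, take J and e/f from the allowed MARVEL level matching lower energy plus wavenumber.
4. Calculate upper energies, group by label and keep those below 7000 cm⁻¹.
5. Convert the position codes to uncertainties (4 means 0.0001 to 0.001 cm⁻¹). Add the lower-level uncertainty, taken from its source, in quadrature.
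6. Compare routes to each level and investigate disagreements beyond three sigma. Database positions often share one fit, so averaging won't reduce their uncertainty.

If you have independent measured transitions, use MARVEL to solve for all levels by weighted least squares. Ortho and para levels form separate networks, so fix their offset using ground-state constants.

When planning, keep pump and probe within one spin species, remember that each dipole step swaps g and u, and scan at least three times the combined uncertainty either side.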